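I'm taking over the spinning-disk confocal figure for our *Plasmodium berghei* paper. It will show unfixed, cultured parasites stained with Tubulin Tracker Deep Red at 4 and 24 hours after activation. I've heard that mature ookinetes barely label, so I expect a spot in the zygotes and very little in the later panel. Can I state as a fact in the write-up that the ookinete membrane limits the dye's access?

Yes, I can say that plainly for this dye in cultured 24-hour *P. berghei* ookinetes. Their microtubules are present, and the membrane restricts the dye from reaching them. Using a confocal does nothing to remove that barrier. I shouldn't stretch the sentence to other probes, species or intermediate ages.

I do need to see how our own cultures behave, since labs get different results with this stain. In the first session I'll divide the mature culture, expose one portion to 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash it. Both portions then get the dye at 1:2000 for 45 minutes at room temperature. The 4-hour zygotes will show whether the dye works. Should our intact ookinetes label, I'll need neither the treatment nor the explanation.

Even after treatment I expect some cells to stay dark, so the legend must give the fraction labeled. Brightness partly reflects entry, which rules out reading it as microtubule abundance across stages. I'll plan the figure around staining patterns, with treated and untreated ookinetes side by side.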